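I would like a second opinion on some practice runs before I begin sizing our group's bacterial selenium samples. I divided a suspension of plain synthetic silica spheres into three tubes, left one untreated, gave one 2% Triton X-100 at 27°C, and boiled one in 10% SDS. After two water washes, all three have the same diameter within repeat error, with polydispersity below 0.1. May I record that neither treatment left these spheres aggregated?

Yes, you may. Extra care is needed when selenium particles bear a natural, lipid-rich bacterial cap. There, Triton can remove less material than hot SDS yet aggregate them more, SDS has inconsistent effects on size, and a steady diameter can hide cap loss. That pattern is not uniform between labs, so verify it when you reach those samples.

Your practice spheres are plain silica, with no biological cap to disturb or assay. Report the mean diameter, repeat error and polydispersity for each tube, and conclude that you detected no aggregation.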